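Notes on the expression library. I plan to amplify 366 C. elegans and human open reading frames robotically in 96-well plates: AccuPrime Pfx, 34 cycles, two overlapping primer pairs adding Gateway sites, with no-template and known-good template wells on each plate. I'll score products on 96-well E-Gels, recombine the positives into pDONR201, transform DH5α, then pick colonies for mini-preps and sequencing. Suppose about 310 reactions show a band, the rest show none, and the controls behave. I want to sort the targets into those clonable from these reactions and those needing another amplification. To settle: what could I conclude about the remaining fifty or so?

The obvious reading is that the 56 blank lanes are failed amplifications and need repeating. Good controls argue against a plate-wide reagent or cycling fault.

However, a blank lane only puts the product below the gel's detection limit, roughly a few nanograms. Could less than that still clone? One nanogram of a 1 kb product is about a billion molecules. A normal BP reaction uses tens of nanograms and can give thousands of colonies with good competent cells, so a hundredth of that input could still give a few to tens. I need only one correct clone. Some blanks will be truly empty, and primer-dimers may compete in others, but the gel cannot identify the usable ones. Recombining only the positives would never expose the mistake.

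I can therefore conclude only that these reactions have no visible product. To sort them, I'll take all 56 through recombination and transformation, check inserts by colony PCR and sequencing, and reamplify the targets that yield no correct clone.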